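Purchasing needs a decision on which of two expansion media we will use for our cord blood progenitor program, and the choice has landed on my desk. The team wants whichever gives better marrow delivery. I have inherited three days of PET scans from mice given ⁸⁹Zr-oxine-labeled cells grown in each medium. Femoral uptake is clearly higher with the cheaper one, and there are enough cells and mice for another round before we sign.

I can't rank the media yet. Dying cells release zirconium that deposits in bone, so the cheaper medium could be winning by producing more fragile cells. Adding killed-cell controls would show the artifact without separating it from homing.

I'll repeat the comparison with deferoxamine so that released metal is excreted. With approval, the mice get 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan, alternating legs. The timing matters most, since leakage continues and bone holds zirconium tightly. Deferiprone would be my pick only for ⁶⁸Ga.

Each medium also gets an unchelated group to estimate removable background, and free zirconium with and without chelator will show what remains. I'll check that both preparations retain label equally in chelator and buffer, with detergent-lysed cells as a release control. At necropsy I'll count marrow separately from bone.

I'll favor the medium with more marrow signal under chelation. The supporting evidence is thin, debris can retain label, and iron depletion could affect progenitors, so I want an independent engraftment check before we sign.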